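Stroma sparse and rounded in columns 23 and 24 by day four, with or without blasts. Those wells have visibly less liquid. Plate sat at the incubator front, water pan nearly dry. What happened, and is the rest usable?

This is almost certainly evaporation. The nearly dry pan and door openings dried the exposed edge, concentrating the medium until the stroma rounded up and died or detached. Exclude columns 23 and 24, as topping up now won't undo the damage.

The interior may well be usable. Compare liquid levels, stromal shape and control counts across the plate, especially in columns 21 and 22, columns 1 and 2, and the top and bottom rows. I'd keep the region where volumes look normal and vehicle counts are within about 15 to 20% of central wells, with no trend toward the edge. Drying also concentrates drugs, so borderline wells can exaggerate potency.

Check whether your controls were in the lost columns. If so, normalize to unaffected vehicle wells elsewhere. Without any, the lowest inactive doses can give a provisional baseline, but repeat anything important.

Next time, fill the pan with sterile water and check it twice weekly, put the plate toward the back, and use a gas-permeable seal or a humidified box with a loose lid. Fill the outer two rows and columns with PBS and scatter controls through the interior. Weighing the plate on days zero and four gives an easy check on water loss. If those columns are still low, check their volume straight after dispensing.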